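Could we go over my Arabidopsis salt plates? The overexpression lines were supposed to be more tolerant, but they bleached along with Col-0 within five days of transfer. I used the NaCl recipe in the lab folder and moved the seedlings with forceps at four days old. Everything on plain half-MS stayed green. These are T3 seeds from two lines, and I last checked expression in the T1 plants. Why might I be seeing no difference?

My best bet is that the salt treatment was too severe to reveal a difference. Col-0 bleaching within five days suggests around 150 to 200 mM NaCl or more, which can overwhelm even a tolerant line at four days old. Check the recipe's concentration and arithmetic: 100 mM is 5.84 g per litre. Old or thin plates also get saltier as they dry.

The next possibility is that the lines no longer overexpress. Silencing between T1 and T3 is common, especially with 35S constructs and multiple insertions. Run RT-qPCR on seedlings from these seed batches, and sow some on selection to confirm that they are homozygous. If expression has gone, return to T2 seed or other single-insertion lines. Your healthy half-MS seedlings can supply the RNA now, making this the quickest way to separate the two explanations.

Forceps damage is less likely if the green controls were transferred too, although salt can worsen minor injuries. Lift seedlings from under the cotyledons without squeezing, and keep the shoots from being pressed into the agar.

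For the repeat, transfer evenly sized five-day-old seedlings to fresh vertical plates containing 0, 50, 75, 100, 125 and 150 mM NaCl. Put Col-0 and both lines on every plate, with at least three plates and about 20 seedlings per genotype per dose. Mark the root tips at transfer, measure new growth after five to seven days, and take fresh weights at ten to fourteen. Express each relative to the same genotype without salt. Growth at 75 to 125 mM usually reveals modest tolerance better than survival does, but score bleaching daily at the top dose, since a delay is easily missed.

If expression is high and the dose responses still overlap, try germination on salt or gradual salt watering in soil, because tolerance can depend on stage and transpiration. If those also match Col-0, overexpressing this gene may simply not be enough.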